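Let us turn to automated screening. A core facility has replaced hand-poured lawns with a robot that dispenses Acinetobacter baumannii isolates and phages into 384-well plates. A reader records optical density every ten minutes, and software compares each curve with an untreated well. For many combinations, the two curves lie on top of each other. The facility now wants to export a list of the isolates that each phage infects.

A list exported now could label real hosts resistant, because phages can multiply without slowing bacterial growth. Checking on lawns can miss them too. Instead, give each apparently negative isolate about 10^4 PFU/ml in broth and grow it for three days, with two hundredfold transfers. Then titre the filtrate on a different strain where that phage does plaque. Mere carryover leaves around one infectious particle per millilitre, so abundant plaques reveal replication, provided the phage-only and bacteria-only controls end blank. Trust a negative only if the phage flourished on a known host alongside.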